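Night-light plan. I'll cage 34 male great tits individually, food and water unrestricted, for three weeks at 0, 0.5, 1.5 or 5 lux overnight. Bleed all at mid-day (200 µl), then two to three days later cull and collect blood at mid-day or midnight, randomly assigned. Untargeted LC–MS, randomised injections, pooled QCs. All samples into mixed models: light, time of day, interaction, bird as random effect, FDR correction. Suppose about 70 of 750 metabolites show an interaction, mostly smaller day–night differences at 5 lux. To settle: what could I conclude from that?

Midnight samples all come from the cull, so could handling or sampling day distort the comparison? Any collection offset would enter the overall time-of-day effect, but all four light groups share the schedule, so it cancels from the interaction. To mimic this result, it would have to vary with light level across dozens of metabolites, which is unlikely with identical handling and two to three days' recovery. Cull times and injections are randomised, and 5% FDR implies only roughly three or four false hits among 70.

I could conclude that night light alters the day–night pattern of about 9% of measured metabolites in these males, mostly narrowing the mid-day to midnight difference at 5 lux.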